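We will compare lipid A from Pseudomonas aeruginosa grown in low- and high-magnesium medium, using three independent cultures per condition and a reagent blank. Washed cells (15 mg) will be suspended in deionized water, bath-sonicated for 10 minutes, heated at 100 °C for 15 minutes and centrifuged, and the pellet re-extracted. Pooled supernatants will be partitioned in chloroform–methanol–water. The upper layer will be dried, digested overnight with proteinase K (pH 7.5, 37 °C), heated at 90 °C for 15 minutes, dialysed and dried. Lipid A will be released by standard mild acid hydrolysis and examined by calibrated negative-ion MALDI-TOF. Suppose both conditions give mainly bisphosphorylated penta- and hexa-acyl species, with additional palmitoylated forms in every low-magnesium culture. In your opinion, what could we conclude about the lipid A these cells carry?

Let's follow the molecule through and ask where its structure could change. First we sonicate, boil and partition it. Could that strip acyl chains or phosphates and manufacture the penta-acyl species? It would need to cleave a sizeable share of the ester bonds, and that generally takes alkali or prolonged, stronger acid. Short spells in hot, roughly neutral water should do little, bath sonication mainly disperses membranes, and chloroform–methanol does not cleave these bonds under such conditions. Penta-acyl lipid A is also expected in P. aeruginosa, whose PagL enzyme removes the 3-position chain. Recovering mainly bisphosphorylated material argues directly against extensive phosphate loss.

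Next we reach the mild acid hydrolysis and MALDI, which are more plausible places to lose something. The anomeric phosphate and phosphate-linked aminoarabinose are somewhat labile, and different species ionize unequally. That limits what we can say about minor monophosphorylated peaks, missing aminoarabinose or exact proportions. It would not explain an added palmitate, about 238 mass units, appearing consistently in one condition when both are handled identically. That pattern fits the known biology, in which low magnesium activates PhoP–PhoQ and promotes palmitate transfer by PagP.

We can therefore conclude that these cells carry mainly bisphosphorylated penta- and hexa-acyl lipid A in both media, and that low magnesium induces additional palmitoylated forms. Those are real features of the cells' lipid A, and there is no good reason to attribute them to the extraction. We should treat peak heights as semi-quantitative, and describe palmitoylation in high magnesium as undetected rather than strictly absent.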